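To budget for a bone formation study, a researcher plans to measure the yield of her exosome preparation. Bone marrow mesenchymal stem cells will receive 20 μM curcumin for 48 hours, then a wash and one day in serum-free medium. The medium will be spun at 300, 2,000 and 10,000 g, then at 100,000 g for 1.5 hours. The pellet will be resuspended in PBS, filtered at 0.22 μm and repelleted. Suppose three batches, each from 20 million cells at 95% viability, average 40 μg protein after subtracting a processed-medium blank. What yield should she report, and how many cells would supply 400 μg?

The obvious calculation is 40 μg divided by 20 million cells, or 2 μg of protein per million cells for a one-day collection. At that rate, 400 μg requires 200 million cells.

What might undermine this is material from broken cells. A protein assay cannot distinguish it from exosomes, and a processed-medium blank cannot correct for it. At 95% viability, each batch contains about a million dead cells, holding very roughly a few hundred micrograms of protein. For that to dominate the yield, something like a tenth of it would have to reach the final pellet. However, these cells have not been homogenised, and dead cells and large fragments are removed by the three clearing spins. The filter removes further large material, while most released soluble protein stays in the supernatant through the two ultracentrifugations. Some small fragments will accompany the vesicles, as in any preparation of this kind, but the high viability gives no reason to expect an unusual burden.

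More importantly, she is budgeting for the amount of this preparation that her procedure delivers. Any co-pelleting material is included both in the measured 40 μg and in the 400 μg she plans to make. It would upset the forecast only if its share changed substantially, for example if the production cultures were much less healthy. Repeating the same curcumin treatment, culture density and collection should give much the same material at much the same rate.

The simple calculation therefore holds. She should report about 2 μg of exosome-preparation protein per million curcumin-treated cells per 24 hours, with the spread across her three batches, and budget for about 200 million cells, or ten batches of the present size, to supply 400 μg.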